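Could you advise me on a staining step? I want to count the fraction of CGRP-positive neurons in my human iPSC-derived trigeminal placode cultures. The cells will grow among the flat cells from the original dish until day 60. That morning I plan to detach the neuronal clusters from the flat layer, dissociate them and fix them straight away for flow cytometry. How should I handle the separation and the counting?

A hasty count of all events would understate the CGRP-positive fraction, because leftover flat cells would inflate the denominator. The separation itself is fine. Placode-derived neurons lose CGRP when they are picked early and then grown without their neighbors, but yours stay mixed until the morning you fix them. Detach the clusters, dissociate gently, strain, fix and permeabilize. Stain for TUJ1 and CGRP, with controls to set your gates. Go ahead as planned, and report CGRP-positive cells as a fraction of single TUJ1-positive cells.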